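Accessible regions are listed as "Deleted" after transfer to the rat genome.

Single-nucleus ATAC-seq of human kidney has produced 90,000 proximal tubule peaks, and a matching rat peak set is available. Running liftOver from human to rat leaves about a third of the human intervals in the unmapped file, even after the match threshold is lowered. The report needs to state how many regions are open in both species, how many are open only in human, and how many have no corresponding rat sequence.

This output arises because liftOver looks up intervals in chains that one alignment pipeline built in advance. "Deleted" means that those chains contain no match, so a lower threshold has nothing to recover. Other pipelines anchor and filter matches differently and find some of the missing regions. This holds for accessibility peaks just as it does for ChIP-seq peaks.

The remedy is to require failure in two independent alignments before calling a region non-alignable.

1. Obtain a multispecies alignment containing human and rat, such as Ensembl's mammalian EPO. Avoid one assembled from your pairwise chains, because it will inherit their omissions. Bring all coordinates onto matching assemblies.
2. Run liftOver with minMatch at 0.1, and count the placed peaks as A.
3. Look up all N peaks in the multispecies alignment. Count as B those with at least one base opposite a rat base rather than a gap.
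4. Count the peaks placed by both as C, and calculate the non-alignable fraction as 1 − (A + B − C)/N. Do this even if A and B are nearly equal, since equal totals can contain different peaks.
5. Classify each peak placed by either source as open in both species if it overlaps a rat peak, or otherwise as alignable without a rat peak. Label the remainder "not alignable by either method."

To verify the fix, tabulate peaks placed by both sources, by each alone, and by neither. Check that shared placements agree. Because pooling sources also pools their errors, examine neighboring gene order for a sample of recovered peaks, and rerun the comparison with more aligned bases required.

The unplaced group may fall by something like half, but support for that figure is limited, so measure the change in your data. If no second alignment is available, write "not mapped by liftOver" and explain that this probably overstates the non-alignable share.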